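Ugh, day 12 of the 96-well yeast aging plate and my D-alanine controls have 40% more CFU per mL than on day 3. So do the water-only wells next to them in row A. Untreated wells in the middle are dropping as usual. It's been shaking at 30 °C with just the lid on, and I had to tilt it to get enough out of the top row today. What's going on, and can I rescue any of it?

This is almost certainly evaporation. Edge wells dry fastest, and your water controls rose too, so there's no reason to blame D-alanine. Losing about 30% of the volume would explain the rise, and greater losses could be hiding real death. Regrowth of survivors is possible, but fits the low volumes less well.

Measure what's left in a few edge and middle wells with a pipette. Multiply CFU per mL by the measured volume over the volume expected after sampling. If the rise disappears, concentration explains it, while counts that still climb suggest regrowth.

You can keep interior wells that held their volume, but treat corrected row A counts as rough, since those cells also sat in concentrated acids and salts. Topping up won't undo that. If all your vehicle and D-alanine controls were there, compare interior treatments with the untreated wells as a pilot and start a repeat now.

Next time, fill the outer wells with 200 µL of sterile water and scatter treatments and controls across the inner 60. Use a breathable seal and a humidified box, and weigh the plate before and after sampling to track losses between visits. If it still loses over about 10%, switch to 5 mL cultures in loosely capped tubes.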